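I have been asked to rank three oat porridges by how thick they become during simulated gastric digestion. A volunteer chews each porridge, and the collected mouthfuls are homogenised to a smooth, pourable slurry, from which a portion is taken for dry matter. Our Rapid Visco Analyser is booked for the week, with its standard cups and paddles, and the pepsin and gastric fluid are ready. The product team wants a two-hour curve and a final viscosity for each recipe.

My first question is whether the paddle will mix what I put in the cup. An intact chewed bolus is a cohesive lump in thin liquid, and it can ride around with the paddle because a smooth wall gives it nothing to break against. For that kind of sample I would attach three thin vertical baffles to the wall.

These mouthfuls, however, are homogenised before loading. No lump remains to be carried around, and the slurry will mix directly with the gastric fluid. Baffles would change the calibrated geometry for no clear gain, so I will use the ordinary cup and paddle.

1. I will discard the volunteer's first three mouthfuls, allowing chewing and salivation to settle.
2. I will measure the dry matter of each slurry, since unequal water contents could masquerade as differences between recipes.
3. For a run of about 25 ml, the grams of slurry needed are 3.1 divided by the dry matter fraction. A fraction of 0.26 would call for about 11.9 g.
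4. I will add water to reach 25% solids, then dilute 1:1 with gastric fluid containing pepsin and enough acid to bring the mixture to pH 3. That leaves 12.5% solids.
5. I will stir at 120 rpm and 37 °C for 120 minutes, recording every second from the start. Each porridge gets three runs, in random order.
6. I will compare the final apparent viscosities and supply the full curves, which will show any thickening as components hydrate and dissolve.

My report will state that the samples were homogenised, so the curves say nothing about how quickly an intact mouthful falls apart. The team asked only about thickness, and the standard setup answers that.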